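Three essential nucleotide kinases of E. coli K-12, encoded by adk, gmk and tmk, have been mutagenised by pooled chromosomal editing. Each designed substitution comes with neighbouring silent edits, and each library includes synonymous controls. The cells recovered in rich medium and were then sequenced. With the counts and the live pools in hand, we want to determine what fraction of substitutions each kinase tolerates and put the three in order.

Begin with what makes a variant visible. Let c be the fraction of designs successfully built and sampled, and T the fraction truly tolerated. Let S(g) be the share of defective variants still detectable after g further generations. If viable variants stay visible, the detected fraction is approximately

D(g) = c[T + (1 − T)S(g)].

The excess, c(1 − T)S(g), need not vanish during recovery. Suppose a defective variant starts at R reads, keeps pace for L generations, perhaps on spare enzyme, and then stops dividing. At constant depth its count halves with each population doubling, crossing ten reads at

g = L + log2(R/10).

A variant starting at 320 reads thus needs about five generations beyond its lag. Since lags and residual growth differ between genes, so does the excess, and close rankings can flip. We cannot infer S from one sample. However, as S approaches zero, D stops falling, which gives us a procedure.

1. Estimate c from the fraction of synonymous controls detected after recovery, and check that it is similar across libraries.
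2. Expand overnight and sample generation zero.
3. Passage three cultures per library at OD600 no higher than 0.5. Transfer about 1,000 edited cells per variant, allowing for unedited cells.
4. Sample at 5, 10 and 15 generations, where g is the sum of log2(final OD/starting OD).
5. Count reads carrying both the substitution and its silent edits. At comparable depth, plot the fraction of edits below ten reads.
6. Select one endpoint where all three curves have flattened. Fifteen generations has been checked for few genes, so extend if needed.
7. Report substitutions present divided by substitutions designed, together with the drop since recovery.

The assumption that viable variants remain visible can fail for slow growers. For variants with at least five starting reads, regress log frequency on g with inverse Poisson variance weights, subtract the modal slope, and flag strongly negative survivors. Confirm that catalytic substitutions are depleted and independent libraries agree, and reconstruct unexpected survivors before calling them functional.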